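See a heavy product band on a gel, and you might say that SpyCatcher and SpyTag, two proteins that bond permanently, had coupled well by sampling time. But if the boiled sample was stored, some of that band may have formed afterwards, possibly because SpyCatcher refolded. What generalises is that a step we regard as final may leave the molecules free to carry on.

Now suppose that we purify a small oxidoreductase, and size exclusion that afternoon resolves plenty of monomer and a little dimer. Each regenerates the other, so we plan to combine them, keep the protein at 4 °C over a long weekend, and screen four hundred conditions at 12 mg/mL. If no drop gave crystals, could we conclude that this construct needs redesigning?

Our supposedly final step is the column, where theirs was boiling, and our weekend is their storage. The subunits continue pairing, so the afternoon's trace may badly understate the dimer in those drops. We'd have screened one mixture of unknown composition, and might abandon a good construct without trying either species alone. Notice also that our reaction runs both ways. Even an isolated peak won't stay pure.

So no, and here is what to do first. Let a third to a half of the preparation stand at 4 °C, at several mg/mL, and measure the peaks daily for at least three days. The small dimer peak can become the larger, giving you enough for a full screen. When it stops growing, run the column again and put each pool into the same conditions immediately. Regeneration is your reason to separate at the last moment, because just one form may crystallize, and only while fresh.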